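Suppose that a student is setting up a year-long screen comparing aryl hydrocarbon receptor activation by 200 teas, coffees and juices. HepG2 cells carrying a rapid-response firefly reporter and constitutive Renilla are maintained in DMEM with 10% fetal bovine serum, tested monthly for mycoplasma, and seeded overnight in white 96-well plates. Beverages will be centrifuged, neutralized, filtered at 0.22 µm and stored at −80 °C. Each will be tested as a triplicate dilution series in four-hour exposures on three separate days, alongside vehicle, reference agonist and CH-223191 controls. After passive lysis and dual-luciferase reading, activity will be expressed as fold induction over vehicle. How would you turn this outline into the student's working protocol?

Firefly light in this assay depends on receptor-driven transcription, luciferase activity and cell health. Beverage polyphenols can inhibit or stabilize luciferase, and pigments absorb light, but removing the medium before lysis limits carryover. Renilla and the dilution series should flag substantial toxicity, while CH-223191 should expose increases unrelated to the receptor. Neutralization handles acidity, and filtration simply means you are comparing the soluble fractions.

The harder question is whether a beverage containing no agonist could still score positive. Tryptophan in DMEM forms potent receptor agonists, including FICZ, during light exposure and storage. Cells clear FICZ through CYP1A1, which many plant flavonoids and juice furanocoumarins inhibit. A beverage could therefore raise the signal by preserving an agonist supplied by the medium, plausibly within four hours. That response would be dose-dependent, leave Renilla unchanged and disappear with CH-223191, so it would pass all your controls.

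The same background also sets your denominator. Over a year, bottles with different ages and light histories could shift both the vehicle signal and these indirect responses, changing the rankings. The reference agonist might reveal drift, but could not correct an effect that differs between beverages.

Do the cells need medium during those four hours at all? Shielding bottles would slow one route to agonists, but it would not remove those already present or the tryptophan that supplies more. Fetal bovine serum adds another uncertainty, because it can both carry ligands and bind them. Even carefully stored medium could therefore give a high, shifting baseline that buries weak beverages. Cells need nutrients to grow overnight, but should tolerate a short exposure in saline, which removes both sources.

I would keep the overnight seeding, then aspirate, rinse gently and add 100 µL of each treatment in warm PBS. Start the beverage series at 10% by volume, with water and solvent matched in every well. After four hours at 37 °C, check attachment before lysis, since cells loosen without calcium. Divide each firefly-to-Renilla ratio by that of the PBS vehicle. In the first few runs, confirm that the reference agonist responds well and that the vehicle signal is low, steady and barely reduced by CH-223191.

Because protein binding can change how much of each compound reaches the cells, repeat the key comparisons in pure adult human serum with its own vehicle, and report each ranking as specific to its fluid.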